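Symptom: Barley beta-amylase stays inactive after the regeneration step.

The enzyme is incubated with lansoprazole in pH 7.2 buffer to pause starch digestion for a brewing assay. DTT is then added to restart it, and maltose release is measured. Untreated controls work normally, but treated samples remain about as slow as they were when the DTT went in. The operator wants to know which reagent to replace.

Likely cause: The reagents may all be sound. Without acid activation, drugs of the omeprazole family can attach to cysteine through a bond that DTT cannot cleave. The proposed link joins sulfur to benzimidazole C2. DTT still quenches free drug, so the decline stops while modified enzyme stays inactive.

Checks:

1. Establish whether the drug ever met acid. This matters most, since the familiar reversible disulfide is expected after acid activation.
2. Treat enzyme with unacidified and acid-activated drug at one final pH. Add fresh 5 mM DTT early, near 75% activity, and also near 50% and 20%. Look for an actual increase.
3. Measure thiols with Ellman's reagent in SDS before and after 15 minutes of reduction, first spinning, desalting and remeasuring protein.

Interpretation: Recovery of thiols and activity suggests a disulfide. Thiols alone suggest lasting structural damage. Recovery of neither suggests a resistant adduct. This chemistry has little support across different proteins, so repeat the reduction in denaturant to check for a buried disulfide.

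Remedy: If resistance holds, stop using unacidified drug as a temporary inhibitor.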